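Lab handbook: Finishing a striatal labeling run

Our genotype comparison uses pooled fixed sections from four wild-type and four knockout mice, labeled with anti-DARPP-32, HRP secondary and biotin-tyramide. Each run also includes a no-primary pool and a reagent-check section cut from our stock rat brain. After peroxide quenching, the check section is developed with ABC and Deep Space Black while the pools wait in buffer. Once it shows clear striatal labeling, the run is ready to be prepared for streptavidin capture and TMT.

1. Photograph and archive the check section. Setting stained tissue aside costs precision when it is one of the study's biotinylated replicates, which can still be enriched after hot SDS and checked against unstained ones. This section comes from a rat and belongs to neither genotype, so archiving it costs no replicate.
2. Sonicate the eight mouse pools and the control in separate tubes of 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate. Separate handling preserves the variation between animals.
3. Incubate at 99 °C for one hour, because fixed proteins need heat to dissolve.
4. Centrifuge and take equal protein amounts so that samples are comparable. Reduce and alkylate to keep disulfides open.
5. Dilute to 2% SDS so that streptavidin beads can bind. Wash away unbound protein, then digest what remains on the beads.
6. Draw TMT channels by lot, one per sample, so that tag order does not track genotype.
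7. Review channel totals, PCA and a clustered heatmap to catch failed preparations. Then compare four mice with four as designed.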